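A biochemist would naturally assume that protein freshly made in a cell lysate is unmodified. Yet the lysate's enzymes can add phosphates to it. In a later degradation assay in egg extract, it reaches a heavily phosphorylated, protected state early, and the degradable share is underestimated.

Similarly, amplification of DNA repair fragments should copy only those with adapters attached. Some polymerases copy others too, probably starting from internal bases that resemble the adapter. These bases are trimmed from the reads, which then suggest a false cut site.

In each case, preparation creates an extra form that is accepted as the intended one.

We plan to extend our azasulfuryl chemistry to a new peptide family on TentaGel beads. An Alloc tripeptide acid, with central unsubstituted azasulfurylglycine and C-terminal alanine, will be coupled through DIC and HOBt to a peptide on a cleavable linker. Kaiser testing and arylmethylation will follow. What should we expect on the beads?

Our activation mixture, like the lysate and polymerase, has more than one reaction available. In the one family with evidence, such fragments can deposit chiefly their N-terminal residue, probably because the sulfonyl-bound hydrazide nitrogen is deprotonated. Suspect the same here: Kaiser-negative beads on which many chains lack two residues. Phosphates can be stripped and reads discarded, but wasted chains call for prevention.

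1. Treat the Alloc tripeptide tert-butyl ester with Fmoc-OSu (1.2 equivalents) and sodium carbonate (1.4) in aqueous dioxane to protect that nitrogen. Allow 1 hour at 0 °C and 18 hours at room temperature, then purify.
2. Cleave the ester in 1:1 TFA/dichloromethane for 1.5 hours.
3. Couple for 18 hours, and cap with acetic anhydride.
4. Check a cleaved sample by LC-MS. Intact peptide should dominate, with any deletion lying 165 Da below the unsubstituted target.
5. Remove Fmoc with 20% piperidine, then alkylate.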